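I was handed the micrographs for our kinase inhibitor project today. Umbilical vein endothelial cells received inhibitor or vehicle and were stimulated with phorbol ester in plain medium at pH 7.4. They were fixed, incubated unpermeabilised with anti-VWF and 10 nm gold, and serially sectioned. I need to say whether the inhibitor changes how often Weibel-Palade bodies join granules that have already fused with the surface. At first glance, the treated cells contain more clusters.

Antibody present during secretion traps VWF, probably stalling membrane retrieval. Combined with actin disruption, which alone only keeps granules open, it greatly increases cumulative fusion. I would therefore need antibody-free arms if living cells had seen it. These cells met it only after fixation, so it cannot have obstructed release, and the ordinary comparison stands.

I will score the fraction of gold-labelled granules clearly touching another granule across sections, as a proxy for cumulative fusion, and report inhibitor minus vehicle as the inhibitor's effect.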